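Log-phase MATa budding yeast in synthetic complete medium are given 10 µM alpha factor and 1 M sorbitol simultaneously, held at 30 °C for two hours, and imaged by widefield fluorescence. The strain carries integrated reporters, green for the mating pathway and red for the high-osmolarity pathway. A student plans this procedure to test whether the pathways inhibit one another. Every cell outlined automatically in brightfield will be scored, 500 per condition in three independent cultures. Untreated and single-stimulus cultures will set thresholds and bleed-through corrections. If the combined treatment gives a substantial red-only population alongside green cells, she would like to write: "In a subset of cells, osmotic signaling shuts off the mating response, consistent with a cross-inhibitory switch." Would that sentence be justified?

The claim requires red-only cells to be living cells that would have expressed the mating reporter but for osmotic signaling. Several routine objections are covered. Single-stimulus cultures correct bleed-through, integration limits reporter loss, and the replication is ample for detecting a substantial population. Alpha factor at 10 µM should be saturating, and the pheromone-only culture will reveal ordinary nonresponders.

The route from a brightfield outline to a red-only score is less secure. Segmentation accepts dead cells as well as live ones. Dead or dying yeast can become strongly autofluorescent and cross a red threshold without expressing any reporter. A cell could also make red protein and then die before accumulating green. Either would be counted as having chosen one pathway.

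Do the controls dispose of this? They capture background death under each separate treatment, but not any extra death under the combination. Prolonged high pheromone exposure can kill some cells, and here they must remodel their walls for mating while adapting to osmotic shock. Sorbitol might instead protect them from lysis, but viability is unmeasured, and three cultures would simply reproduce any artifact.

Living red-only cells would also need care. Cells past Start respond poorly to pheromone until they return to G1, and osmotic shock temporarily slows both the cycle and translation. Two hours would normally allow most to come round, but delayed cells could still fall below the green threshold. A single image cannot distinguish that lag from a response held off.

The sentence would therefore not be justified by this procedure, which supports only a report of red-only cells at two hours. Before proposing a switch, she should exclude dead cells in every condition with a spectrally separate viability stain, and follow live red-only cells by time-lapse to establish that they stay green-negative through G1.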